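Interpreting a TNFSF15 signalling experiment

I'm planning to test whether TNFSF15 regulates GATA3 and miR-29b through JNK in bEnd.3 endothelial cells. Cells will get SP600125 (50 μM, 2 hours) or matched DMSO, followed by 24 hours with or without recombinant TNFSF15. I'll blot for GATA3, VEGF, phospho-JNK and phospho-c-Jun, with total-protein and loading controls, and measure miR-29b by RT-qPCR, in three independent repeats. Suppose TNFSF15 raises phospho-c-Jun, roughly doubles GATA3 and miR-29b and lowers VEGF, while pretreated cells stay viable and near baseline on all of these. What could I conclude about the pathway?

Your design tests whether TNFSF15 activates the JNK pathway and whether blocking it removes the downstream response. The rise in phospho-c-Jun and its suppression by SP600125 address both activation and target engagement. Phospho-JNK is less informative about the drug, which competes with ATP at JNK and need not prevent upstream kinases from phosphorylating it.

The main concern is selectivity. At 50 μM, SP600125 very probably inhibits other kinases too. For that to overturn your reading, though, one of them would have to carry the TNFSF15 signal to GATA3 and miR-29b while the observed JNK activation was incidental. That is possible, and phospho-c-Jun cannot exclude it, but it is the less economical explanation. JNK is an established output of TNF-family receptors, your ligand activates it, and the responses disappear along with its activity.

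The drug might also simply shut down the cells' ability to respond. Preserved viability and near-baseline values, including in the inhibitor-only group, argue against this. VEGF is especially helpful, because general suppression of expression should lower it, whereas the inhibitor prevents its fall.

You could conclude that TNFSF15 activates JNK signalling, raises GATA3 and miR-29b and lowers VEGF, and that these changes are blocked by SP600125, most likely because JNK acts upstream of them. Describe this as pharmacological support for JNK involvement. To state firmly that JNK is required, reproduce the block with JNK1/2 knockdown or an unrelated inhibitor such as JNK-IN-8. These data would not establish the order of the downstream steps, since the three responses could run in parallel. GATA3 knockdown would test whether it drives miR-29b, and a miR-29b inhibitor would test whether that microRNA accounts for the fall in VEGF.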